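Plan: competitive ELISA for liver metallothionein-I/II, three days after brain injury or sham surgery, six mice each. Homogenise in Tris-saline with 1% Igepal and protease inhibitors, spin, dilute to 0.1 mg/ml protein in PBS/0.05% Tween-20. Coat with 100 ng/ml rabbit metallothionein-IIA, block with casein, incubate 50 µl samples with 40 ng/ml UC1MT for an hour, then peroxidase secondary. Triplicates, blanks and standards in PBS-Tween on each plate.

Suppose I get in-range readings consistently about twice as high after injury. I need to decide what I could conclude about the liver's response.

Let's list what our samples contain that the standards lack: liver protein and leftover Igepal. In a competitive assay, anything that weakens antibody binding reads as extra metallothionein, and a constant added background would compress our ratio instead of cancelling. But going from roughly 10–20 mg/ml to 0.1 mg/ml leaves only 0.005–0.01% Igepal, well below the Tween already present, and the protein is dilute too. To fake a doubling, interference would have to be both strong and specific to injured animals. That is unlikely with the same tissue at matched protein. A dilution series and spike recovery would firm up the exact ratio.

We are also calibrating mouse MT-I/II against rabbit MT-IIA. Different antibody affinity would shift the absolute values, but it largely cancels between groups unless the isoform mixture changes drastically.

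So we can conclude that brain injury raises liver MT-I/II protein at three days, by roughly twofold per unit of extracted protein, beyond the effect of sham surgery. We should report concentrations as rabbit MT-IIA equivalents. The result does not separate the two isoforms or identify the signal that reaches the liver.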